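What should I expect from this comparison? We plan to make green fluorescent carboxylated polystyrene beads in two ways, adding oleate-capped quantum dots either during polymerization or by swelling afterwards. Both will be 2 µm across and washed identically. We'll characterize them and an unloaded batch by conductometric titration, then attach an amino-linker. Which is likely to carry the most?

Best answer: Notice that your characterization yields a sum, whereas your question concerns one term in it. The other terms inflate the figure, and can dominate it. Something similar happens when brain-atlas alignment is scored against hand-placed landmarks: the supposed software error includes the annotator's error as well.

Your wanted term is the carboxyls that an amine can reach. The remainder is acid reached only by protons, apparently including the dots' oleate. Titration could thus put the swollen beads first when they couple worst.

That reversal is a particular property of this material. Hydrophobic as they are, the dots collect at the surface, probably tying up carboxyls. Expect unloaded beads to carry most, polymerization-loaded beads about two-thirds as much, and swollen beads about a third. The evidence is narrow, and dot dose may explain some of the difference between routes.

Rank yours by binding and releasing a reporter on each batch. Activate replicate 5 mg samples with EDC/sulfo-NHS at pH 5, then add N-APPA at pH 8 overnight. Wash, treat with 4 mM TCEP for 45 minutes, and read the released 2-thiopyridone in the supernatant at 343 nm. Include a no-EDC control and beads swollen in solvent alone.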